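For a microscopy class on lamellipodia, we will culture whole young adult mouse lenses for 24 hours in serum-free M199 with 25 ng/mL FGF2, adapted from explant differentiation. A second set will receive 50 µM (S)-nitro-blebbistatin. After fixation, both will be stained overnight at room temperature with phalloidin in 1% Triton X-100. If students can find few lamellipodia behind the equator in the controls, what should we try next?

Poor stain penetration would be most people's guess, but your overnight detergent staining is already suitable for these superficial structures. Look instead at the supplement inherited from a procedure for changing cell identity. An additive that regulates the structure on display can remove it while seeming only to nourish the tissue.

FGF2 suppresses these protrusions, so the lamellipodia would probably be truly scarce. Brighter staining would waste a session, and more growth factor would push the wrong way.

Whole lenses need only about 1 ng/mL for a day, whatever explants require. Even 5–25 ng/mL further reduces protrusions and presses tips together. I would make these changes before the class:

1. Lower FGF2 to 1 ng/mL, using 10 µL of 1 µg/mL stock per 10 mL.
2. Lower nitro-blebbistatin to 40 µM, since fibers look abnormal at 50.
3. Compare controls with freshly fixed lenses, looking posterior to the smooth hexagons, which normally lack protrusions.
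4. If lamellipodia remain sparse, as they may even at this dose, compare 0, 0.5, 1 and 5 ng/mL and adopt the closest match.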